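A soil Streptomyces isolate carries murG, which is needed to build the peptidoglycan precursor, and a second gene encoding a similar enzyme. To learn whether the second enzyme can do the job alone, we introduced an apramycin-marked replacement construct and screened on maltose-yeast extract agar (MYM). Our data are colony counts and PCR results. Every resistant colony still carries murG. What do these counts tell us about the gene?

A mutant colony requires recombination, establishment of the newly deleted cell, and continued growth. Therefore:

Expected mutants = deletion events × probability of establishment × probability of continued growth.

Both probabilities depend on the medium. Calling murG essential blames the last term, but failed establishment gives the same zero. A backup enzyme does not rule this out: Kitasatospora viridifaciens murG mutants can be unrecoverable on MYM, yet grow normally there once established on high-sucrose L-phase medium (LPMA).

To separate the terms, change the recovery medium.

1. Autoclave 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Add 25 mM magnesium chloride and 5% horse serum.
2. Select on this LPMA at 30°C for one to two weeks.
3. Keep restreaking and screening on it, because the gene disappears at the second crossover.
4. Confirm complete loss by sensitive PCR, then promptly test continued growth on MYM.

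The evidence covers one gene in one species, so check your isolate by selecting on both media in parallel.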